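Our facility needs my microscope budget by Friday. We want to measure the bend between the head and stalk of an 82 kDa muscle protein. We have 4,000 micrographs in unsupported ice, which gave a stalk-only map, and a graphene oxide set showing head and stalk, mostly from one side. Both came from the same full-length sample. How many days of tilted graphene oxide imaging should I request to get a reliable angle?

Reclassify your unsupported particles before budgeting for tilt. Your angle needs an undistorted, complete map, and the stalk-only majority may conceal whole molecules in the orientations you lack.

Learn the head's appearance from the graphene oxide classes. Reload every unsupported pick, including rejects, and drop the large headless classes. Then repeat 2D classification with more classes until nothing new and complete appears. Save even thinly populated classes with a head and secondary structure, rather than trusting 3D classification to find them. If their views complement the supported set, merge the intact particles, remove duplicates and refine.

Budget any shortfall as particles needed divided by intact yield per micrograph. If you needed 90,000 more and found 15 per micrograph, you would request 6,000 untilted micrographs, ideally in thin, unsupported ice on holey gold. Use your own yield, because this has been shown for just one protein.

Measure the bend only once the head is clear and directional resolution is even. If the views never appear, request a 30–35° pilot, since tilting sacrifices signal but sometimes works well.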